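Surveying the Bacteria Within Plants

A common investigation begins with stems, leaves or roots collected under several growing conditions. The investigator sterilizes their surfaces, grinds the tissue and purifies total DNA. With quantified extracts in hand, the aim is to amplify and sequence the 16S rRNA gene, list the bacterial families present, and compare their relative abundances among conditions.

Such extracts are dominated by plant DNA, and universal primers mostly recover organelle genes. Begin with the chloroplast-discriminating V5–V7 pair 799F/1193R, and remove the longer mitochondrial amplicon on a gel. Experience varies among laboratories: host reads may almost vanish, as in poplar or olive, or exceed 90%, as in tomato galls. A sequenced pilot of your own tissue is therefore essential, because band size cannot distinguish chloroplast from bacterial products.

Where host reads persist, supplement the first PCR with blocking oligonucleotides against the organelles detected. These should match the host rRNA genes exactly, match bacteria poorly, melt above the primers, and end in a 3′ C3 spacer, which polymerase cannot extend. Optimize concentration and annealing temperature jointly, starting from a five- to tenfold excess over primer, and retain size selection. Suppressing both organelles can increase the bacterial share of gall libraries about twentyfold. Wheat leaves may require only mitochondrial suppression.

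Confirm the gain, and look for lost taxa, in about three extracts sequenced with and without blockers beside a blank. Then apply one protocol throughout.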